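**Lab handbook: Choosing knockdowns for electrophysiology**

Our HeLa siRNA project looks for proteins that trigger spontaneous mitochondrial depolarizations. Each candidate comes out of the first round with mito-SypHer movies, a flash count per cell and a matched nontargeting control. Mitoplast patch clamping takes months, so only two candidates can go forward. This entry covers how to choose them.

Most people would pick the two with the fewest flashes. However, flashes are pH responses to depolarizations, and a knockdown can remove the response while leaving the trigger intact.

1. Reimage candidates with 4 nM TMRM (561 nm) and SypHer (488 nm) together at 37°C, at least once per second, because events are brief.
2. Identify abrupt, reversible drops in TMRM alone, so that flashless events count. Count synchronous regions once and exclude focus shifts.
3. Look for a SypHer rise above noise within about one frame of each onset. Ignore recovery, since potential can lag.
4. Report each cell's depolarizations per minute and the fraction with a flash, which separates initiation from response. Collect roughly 60–200 events per condition across at least three experiments.
5. Confirm cell health and adequate signal from both probes, since stress or weak labeling can create false hits.
6. Shortlist by reduced depolarization frequency, because that points to initiation.

Experience differs between labs, so first confirm that roughly 90% or more of drops in untreated controls carry a flash.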